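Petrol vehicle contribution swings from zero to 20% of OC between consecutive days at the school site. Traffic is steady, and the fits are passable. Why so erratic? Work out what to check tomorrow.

Most likely the model can't separate petrol from diesel and is trading OC between them. They share hopanes and steranes, so either split can give a passable fit. Tomorrow I'll check in this order:

1. I'll plot petrol, diesel and their sum, in µg/m³ as well as percentages. If the two mirror each other while the sum holds steady, with large standard errors or collinearity warnings, I'll rerun with one traffic profile weighted for the local fleet. I'll also look for trading with coal, which emits hopanes too.
2. I'll compare benzo[ghi]perylene, coronene and the hopanes on zero and high days. If the zeros coincide with nondetects or one batch, I'll inspect the chromatograms and blanks, and give values below detection suitably large uncertainties.
3. I'll check whether the zeros are negative estimates that were automatically eliminated, then rerun with the same sources and species every day.
4. If the markers themselves swing and the peaks are sound, I'll compare them with EC, wind direction and nearby burning or generator use. Steady traffic doesn't guarantee steady concentrations.

The quickest test is to take one zero day and its high neighbour and rerun both with a combined traffic profile. If that settles them, I'll apply it throughout and report total vehicle OC. If I still need petrol separately, I'll try fitting weekly averages and quote the range across profiles.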